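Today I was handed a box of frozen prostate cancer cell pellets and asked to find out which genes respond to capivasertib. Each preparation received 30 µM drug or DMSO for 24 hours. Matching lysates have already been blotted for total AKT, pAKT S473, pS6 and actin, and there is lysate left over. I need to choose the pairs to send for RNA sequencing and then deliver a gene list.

My gene list will depend on which pairs I admit. My instinct is to pick those with matching total AKT, but a full day with an ATP-competitive inhibitor can bring that protein down. I might end up sequencing the weakest treatments and understating the response.

What I need is evidence that signaling below AKT fell. I will check loading with actin and calculate (band/actin in drug)/(band/actin in DMSO) for each target. A pair qualifies if loading is even and pS6 is reduced, with pPRAS40 in the spare lysate confirming it. I will take it whether AKT has dropped or held.

For cutoffs, I need about three independent pilots under these conditions, with viability checks and replicate vehicles. Treated pilots must qualify, and DMSO against DMSO must not. I expect pAKT to rise, but this class sometimes lowers it, so the pilots will settle that too.

I will lock the rule before seeing any expression data. My report should also say that some genes may respond through other targets at this dose.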